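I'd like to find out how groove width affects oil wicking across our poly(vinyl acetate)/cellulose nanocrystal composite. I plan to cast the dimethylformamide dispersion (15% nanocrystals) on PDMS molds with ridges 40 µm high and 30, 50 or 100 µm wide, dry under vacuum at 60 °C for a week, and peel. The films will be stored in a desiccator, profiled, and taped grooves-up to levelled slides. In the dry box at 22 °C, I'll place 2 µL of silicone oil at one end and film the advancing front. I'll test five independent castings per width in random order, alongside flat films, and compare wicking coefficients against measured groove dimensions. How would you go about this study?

Capillary wicking analysis assumes rigid channels that don't absorb the liquid, so I first wonder whether poly(vinyl acetate) will hold its shape. Its glass transition is only roughly 30 to 40 °C, and water or residual dimethylformamide lowers it. However, a week under vacuum at 60 °C should remove most of the solvent, and 15% nanocrystals should form a network that resists creep. Desiccator storage and testing in a dry box at 22 °C deal with moisture. Any shrinkage or distortion from peeling is captured by profiling the films.

Next I consider whether the oil changes the material. Silicone oil swells PDMS, but it never touches the mold, and it is a poor solvent for both poly(vinyl acetate) and cellulose. Traces of siloxane transferred from the mold could matter with water, but silicone oil has such a low surface tension that it should still wet the surface well.

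The widest groove is the hardest case for spontaneous filling. For an open rectangular channel, the cosine of the contact angle must exceed the width divided by the sum of the width and twice the depth. At 100 µm wide and 40 µm deep, that requires an angle below roughly 56 degrees, which this oil should comfortably meet.

Could the drop run out? The largest groove holds roughly 4 nL per millimetre, so 2 µL is ample for several grooves over a centimetre or two, and depletion would show in the video. Evaporation is negligible for ordinary silicone oils, gravity matters little on levelled slides, and the flat films will show how much spreading occurs without grooves.

I would go ahead as planned. I'm fairly confident that the remaining risks are small, and that comparing wicking coefficients against measured dimensions will show the effect of groove width.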